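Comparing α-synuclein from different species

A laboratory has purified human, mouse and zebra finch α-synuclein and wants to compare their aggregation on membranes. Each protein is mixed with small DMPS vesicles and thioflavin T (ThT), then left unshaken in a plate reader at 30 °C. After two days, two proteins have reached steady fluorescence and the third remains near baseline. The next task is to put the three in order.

Begin with a pilot lasting several weeks. On DMPS, even one substitution in the human protein can produce 200–300 h of silence or temporary plateaus, followed by fluorescence 50 or more times that of wild type. A two-day order may therefore reverse. These timings rest on limited evidence, so establish them afresh for each species.

Schedule 600 h of readings at 20-minute intervals and collect at least 400 h. Use foil-sealed nonbinding plates and 0.01% sodium azide. Fix the gain with the human wild-type plateau below 1% of full scale, because saturation resembles completion. Let the slowest protein's last transition determine the final duration, and label unfinished samples as still rising or not detected.

Structure can change under a constant signal. Take an initial circular dichroism spectrum, then use spare wells for spectra and electron microscopy at 200, 400 and 600 h.

Report every transition's midpoint and height, and compare species at several common times. Verify late rises with fresh preparations. To compare yields, measure the remaining soluble protein, since brightness does not measure fibril mass.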